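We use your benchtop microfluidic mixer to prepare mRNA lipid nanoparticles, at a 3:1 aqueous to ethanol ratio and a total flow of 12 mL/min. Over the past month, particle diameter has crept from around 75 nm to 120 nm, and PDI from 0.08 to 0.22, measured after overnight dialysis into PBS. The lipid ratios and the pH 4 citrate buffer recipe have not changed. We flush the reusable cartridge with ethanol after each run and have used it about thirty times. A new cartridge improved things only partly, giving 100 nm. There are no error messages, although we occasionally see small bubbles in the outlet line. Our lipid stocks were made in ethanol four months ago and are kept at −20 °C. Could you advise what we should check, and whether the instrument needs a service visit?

A service visit is probably unnecessary. The partial recovery suggests the old cartridge was fouled, and ageing or precipitated lipid stocks are the likeliest cause of the remainder. We suggest keeping the new cartridge and checking these in order:

- Warm the sealed stocks to about 37 °C and mix until completely clear, since cholesterol and DSPC can precipitate in the cold. Compare them with fresh stocks in newly opened anhydrous ethanol, as warming cannot reverse degradation. Store aliquots under argon or nitrogen.
- Bubbles can disturb mixing, although a few at the outlet are normal when ethanol meets water. Use room-temperature, degassed buffer, purge the syringes, tighten the fittings and discard the first and last fractions.
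- Make fresh citrate buffer and measure its pH. Size a diluted sample straight after mixing and again after dialysis. Modest growth is normal, but a large jump points to dialysis or degraded lipids, so start dialysis promptly in fresh PBS.

If fresh lipids restore about 75 nm and a PDI near 0.1, replace the stocks. Otherwise, check your sizing instrument with a standard, then run each channel into a tube for a timed collection, expecting 9 mL/min aqueous and 3 mL/min ethanol. Please arrange service if either is more than about 5% off, or if leaks, pulsing or inlet bubbles persist, and send us those readings with your sizing results.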